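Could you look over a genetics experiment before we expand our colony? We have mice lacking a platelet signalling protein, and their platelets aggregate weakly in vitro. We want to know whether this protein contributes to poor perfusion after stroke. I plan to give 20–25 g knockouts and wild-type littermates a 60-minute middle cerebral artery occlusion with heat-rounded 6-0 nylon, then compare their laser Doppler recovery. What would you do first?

First make sure your wild types have a thrombotic deficit for the deletion to relieve. Uncoated nylon obstructs mostly by its bulk, and removing it can restore 80% or more of baseline flow. Both genotypes could then look alike even if your protein matters.

Add a platelet-activating surface to the filament. Finish rounding, marking and disinfection, then dip the tip repeatedly into fibrillar collagen sold for aggregometry, at 1 mg/ml. Air-dry it, aiming for about 5 µg. Twenty filaments should gain about 100 µg on a microbalance. Store them dry and leave heparin out of the surgery.

Recovery may then be only around a third of baseline, leaving much more room for a genotype difference. Support for that estimate is thin, so try diameter-matched coated and uncoated filaments in wild types before breeding more knockouts. Look for a drop below 20% on insertion and a deficit lasting through the hour after removal. Reduce the load if too many mice die. Exclude perforations and failed occlusions, but never exclude a mouse just for reperfusing poorly.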